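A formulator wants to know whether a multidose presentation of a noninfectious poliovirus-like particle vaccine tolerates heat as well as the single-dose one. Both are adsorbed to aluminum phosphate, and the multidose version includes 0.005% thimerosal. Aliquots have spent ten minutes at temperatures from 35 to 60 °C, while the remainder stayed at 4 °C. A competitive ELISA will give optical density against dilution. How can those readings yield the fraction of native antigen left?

Read every heated aliquot against unheated material of identical composition, thimerosal included. The reason follows from how the color arises.

The suspension is blocked 1:1 in casein with 0.05% Tween-20 for an hour and diluted in roughly twofold steps. Antibody is added, with antibody and coating levels chosen by checkerboard titration. After overnight rotation at 4 °C and three minutes at 1,600 × g, the supernatant goes onto antigen-coated wells. Native antigen has removed some antibody, so optical density falls with nominal concentration x:

OD = B + (T − B)/(1 + (x/C)^s).

Here T and B are the plateaus, s is the slope and C is the unheated midpoint.

Suppose heating leaves a native fraction f and changes nothing else. Replacing x with fx gives

OD = B + (T − B)/(1 + (x/(C/f))^s).

Only the midpoint moves, becoming C/f. Therefore percent remaining equals 100 × unheated midpoint/heated midpoint.

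This argument requires both curves to have the same T, B and s. However, the supernatant also delivers thimerosal, which can lower T and alter s, apparently through an effect on the coating or antibody. If parameters are borrowed from the single-dose vaccine, the fit can explain the missing color only as extra antigen. Because that error need not be a constant factor, dividing by an unheated result need not remove it.

The procedure follows directly.

1. Run both unheated references beside their heated aliquots, using identical dilutions.
2. Fit each reference freely and compare their shapes.
3. Fix T, B and s within each formulation, fit the heated midpoints and take the ratios.
4. Confirm good fits, 80–120% recovery of known dilutions and relative standard deviations within 20%.
5. Interpolate the temperature where f reaches one half, comparing formulations within one run because this value can drift a few degrees between days.

Real destabilization by thimerosal will still show. The size of the common-standard bias is unknown, so analyze the plates both ways if you need to gauge it.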